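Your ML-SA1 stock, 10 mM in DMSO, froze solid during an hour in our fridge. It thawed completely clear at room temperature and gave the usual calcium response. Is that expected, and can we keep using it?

Yes, that's expected, and you can keep using it. DMSO freezes at about 18.5 °C, so stocks normally turn solid in the fridge. A clear solution and the usual calcium response are good evidence that it's fine.

Let the tube reach room temperature before opening, since DMSO absorbs moisture, and vortex before pipetting. For longer storage, keep small, tightly capped aliquots at −20 °C, protected from light.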